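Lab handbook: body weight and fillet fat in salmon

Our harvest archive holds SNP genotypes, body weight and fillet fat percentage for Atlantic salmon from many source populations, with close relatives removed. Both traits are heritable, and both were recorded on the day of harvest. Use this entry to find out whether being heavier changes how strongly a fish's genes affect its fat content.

1. In discovery fish, estimate SNP-by-weight effects on fat and additive effects on both traits. Score separate fish, giving S_int, S_fat and S_weight.
2. Confirm that S_weight predicts weight, because power depends on it.
3. Fit fat ~ S_fat + weight + S_int + **S_int×S_weight** + covariates, and test the product. Keep measured weight out of that product: if fat modifies weight's genetics, it creates a false signal that survives robust standard errors.
4. Exchange the traits and repeat, correcting for both tests, because either direction is plausible.
5. Simulate one-way interactions on our genotypes to check calibration, since support is mainly from simulation.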